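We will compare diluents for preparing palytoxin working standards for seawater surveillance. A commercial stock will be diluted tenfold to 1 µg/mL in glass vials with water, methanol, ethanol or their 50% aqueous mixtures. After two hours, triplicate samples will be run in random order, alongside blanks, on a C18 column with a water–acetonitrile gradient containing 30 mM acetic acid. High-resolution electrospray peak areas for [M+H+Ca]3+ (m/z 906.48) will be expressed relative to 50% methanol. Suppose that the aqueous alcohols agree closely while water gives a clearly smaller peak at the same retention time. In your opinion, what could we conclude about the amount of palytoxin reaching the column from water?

Let's follow the toxin from vial to detector and ask where water could cost us signal. Either less goes onto the column, or the same amount goes on and we count it less efficiently.

We might first wonder about self-association. Palytoxin is amphiphilic and can associate in water, and a dimer or trimer could give ions outside our monitored mass. To explain a clearly smaller peak, though, a substantial fraction would have to stay associated all the way to the source. We start at only about 0.4 µM, and any noncovalent clusters then face adsorption onto C18 and minutes of washing with acidic aqueous acetonitrile. They should dissociate or re-equilibrate, leaving no memory of the diluent. The unchanged retention time fits that picture, so hidden oligomers are an unlikely explanation.

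Next, we are counting just one calcium adduct, so could the diluent shift its share of the ions? That would need different calcium levels or spray conditions at the moment of elution. But the injected solvent and any salts leached from the vial pass through near the void, well ahead of the toxin. Every sample therefore ionises in essentially the same eluent, with the same background calcium. Water is also the weakest injection solvent here, so it should focus the band well, with no loss through breakthrough.

We can therefore conclude that less intact palytoxin reached the column from water, roughly in proportion to the peak area if the response is linear. Adsorption to the glass is the likeliest cause, although these areas alone cannot separate it from degradation or other losses before the column. Recovering toxin from the emptied vial with 50% methanol would support adsorption. For our working standards, we should use 50% methanol or 50% ethanol, remembering that their agreement shows equal recovery, which need not be complete recovery.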